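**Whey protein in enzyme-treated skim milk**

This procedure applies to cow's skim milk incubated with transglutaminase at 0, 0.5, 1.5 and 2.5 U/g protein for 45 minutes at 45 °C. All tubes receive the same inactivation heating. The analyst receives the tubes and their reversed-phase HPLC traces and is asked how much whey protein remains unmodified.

1. Express each whey area relative to the heated zero-dose tube. An increase beyond repeatability means interference, since the enzyme makes no whey protein.
2. Continue even if the areas are level. Cross-linked material probably shares these retention times and can mask real losses.
3. Run every tube on non-reducing 4–20% SDS-PAGE with milk standards, because separation by size distinguishes monomers from polymers. Progressively weaker monomer bands indicate modification, regardless of the traces.
4. Take percentages from calibrated densitometry. Without independent support, record "preservation unconfirmed", because peak areas alone can overstate survival.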